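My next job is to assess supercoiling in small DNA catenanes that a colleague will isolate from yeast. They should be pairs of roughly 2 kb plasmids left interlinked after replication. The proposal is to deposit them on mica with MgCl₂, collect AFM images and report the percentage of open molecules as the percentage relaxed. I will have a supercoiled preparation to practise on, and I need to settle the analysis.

Crossings on mica need not represent supercoiling in solution, because a closed ring can shift writhe into twist without changing its linking number. An open molecule could therefore still be supercoiled.

Small right-handed, four-node Xer catenanes can even look more open supercoiled than nicked after Mg²⁺ deposition. I can't assume these yeast replication products do the same, but checking that risk costs only a digest and a few scans.

I'll nick half the practice material and give the rest a mock digest, followed by matching purification and a gel to confirm both states. Then I'll mount and image them exactly as proposed for the real samples. Since the answer rests on shape, I'll score coded images, about 100 molecules per state from three depositions. Untraceable clumps stay in the denominator.

If the supercoiled half is clearly more compact, I'll use openness to compare relaxation between samples under this protocol. If it looks just as open or more so, I'll drop the proposed shape count and assign the states by gel with standards.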